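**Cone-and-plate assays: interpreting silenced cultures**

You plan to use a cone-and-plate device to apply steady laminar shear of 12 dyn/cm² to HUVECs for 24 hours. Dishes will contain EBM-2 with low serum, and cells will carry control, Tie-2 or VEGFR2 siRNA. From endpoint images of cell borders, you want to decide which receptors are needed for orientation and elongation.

**Symptom to anticipate:** Tie-2 knockdown impairs both responses, while VEGFR2 knockdown resembles the control.

**Likely cause:** Under laminar flow, the VEGFR2 defect in HUVECs appears in M199 and is missing in EBM-2, even when serum is equal and supplements are absent. The reason is unknown. Tie-2 silencing works in both, so a successful positive control does not validate the negative. Cone-and-plate geometry may differ from that of flow channels, so confirm the pattern on your device.

**Action:**

1. Divide each siRNA group, all from one donor, between EBM-2 and M199 four hours before starting the cone. Give both 2% fetal bovine serum and 1% penicillin/streptomycin.
2. Apply identical shear for 24 hours.
3. Verify protein loss and unbroken cell sheets in both media.
4. Extract angle and elongation from ellipses fitted to VE-cadherin borders, and test whether each knockdown's effect changes with medium.

**Resolution:** Do not rule out VEGFR2 from the EBM-2 dishes. If its defect appears only in M199, record it as medium-dependent and use M199 for subsequent runs.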